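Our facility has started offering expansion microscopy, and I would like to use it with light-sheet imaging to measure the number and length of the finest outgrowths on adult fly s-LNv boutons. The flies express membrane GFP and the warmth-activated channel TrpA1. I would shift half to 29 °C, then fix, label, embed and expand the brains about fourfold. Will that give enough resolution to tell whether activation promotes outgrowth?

Expansion can only enlarge what survives fixation, and the plentiful fine filopodia of s-LNv boutons are lost at that stage, however faithful the brain's shape remains. Measure them instead by imaging GFP directly in saline-bathed, unfixed brains, ideally finishing around 15 minutes after each dissection. Include equally warmed flies lacking TrpA1 but carrying the same reporter dose, since warmth and membrane reporters may each affect remodelling. Before relying on any fixation-based workflow, follow the same terminals through it in every group and divide the fixed count by the live count to measure retention.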